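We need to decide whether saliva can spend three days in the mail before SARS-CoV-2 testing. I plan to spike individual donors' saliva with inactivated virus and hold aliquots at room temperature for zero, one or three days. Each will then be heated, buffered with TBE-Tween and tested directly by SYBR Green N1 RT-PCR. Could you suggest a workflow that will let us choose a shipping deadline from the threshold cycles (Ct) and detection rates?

Most people would vortex every stored aliquot immediately before loading, but that adds a loss of signal that you could mistake for decay. In heated, buffered, spiked saliva, resuspended sediment pushes Ct later and makes some positives vanish. Salivas vary in their response, so you cannot subtract a fixed correction.

Treat every time point alike. Do your last mixing when the buffer goes in, leave the tubes undisturbed for at least five minutes, and transfer only supernatant. If a tip stirs the bottom, wait again.

Since this effect is not the same in every lab, check it before starting the storage series. Spike several individual negative salivas at about a million genome copies per mL, heat and buffer them, and split them. Run just-mixed and settled portions in replicate on one plate. Consistently delayed or missing signals with mixing in any saliva show that your assay is susceptible.

Some spiked salivas fail even after settling, so a day-three negative alone doesn't demonstrate decay. Set the deadline by comparing each donor's settled aliquots with that donor's settled day-zero result.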